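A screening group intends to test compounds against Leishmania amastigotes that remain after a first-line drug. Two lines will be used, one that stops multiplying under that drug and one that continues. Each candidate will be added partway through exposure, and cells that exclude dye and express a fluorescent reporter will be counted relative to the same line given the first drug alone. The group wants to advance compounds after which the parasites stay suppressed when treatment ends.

One control here is growing and the other is static, so the scores have different denominators. Let R be the treated-to-control ratio, C the control's viable count, and p the share of counted survivors able to divide. The number able to restart growth is R × C × p. The score supplies only R. A small R can hide many cells when C is large, and a large R says nothing about p.

In L. donovani promastigotes given antimony and then bortezomib, such scores can run opposite to recovery. Amastigotes with new compounds could behave likewise, which is cheap to check.

Record absolute counts, and wash a few independent cultures per line, dose and schedule, with controls. Return them to drug-free growth conditions, inspect weekly, and calculate the fraction regrown at day 21. Follow negatives for six to eight weeks where the cultures allow it.

If regrowth tracks the scores, use staining for triage and confirm the finalists by washout. If the two disagree, advance compounds on the fraction regrown by a stated day.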